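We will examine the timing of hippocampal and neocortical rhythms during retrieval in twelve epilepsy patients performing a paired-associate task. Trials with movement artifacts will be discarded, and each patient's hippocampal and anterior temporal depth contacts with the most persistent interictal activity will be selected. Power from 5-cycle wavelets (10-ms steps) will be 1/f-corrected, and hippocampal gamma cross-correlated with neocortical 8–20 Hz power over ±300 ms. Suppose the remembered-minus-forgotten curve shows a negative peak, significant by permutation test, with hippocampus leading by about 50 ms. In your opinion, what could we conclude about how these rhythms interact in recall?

Cross-correlating wavelet power is a method suited to ongoing physiological rhythms. It assumes that power in a band reflects an oscillation's amplitude and that rare, large transients do not dominate the covariance. These contacts are selected for the most persistent interictal activity, so they are the least likely to meet either assumption, and rejecting movement artifacts leaves the discharges in.

A sharp spike produces power across many frequencies, including gamma and 8–20 Hz, and is often followed by a slow wave and suppressed activity. Discharges commonly propagate between hippocampus and anterior temporal cortex over tens of milliseconds, which matches the proposed lag. A 1/f correction removes the background spectral slope without removing these events.

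Subtracting forgotten from remembered trials would help only if discharges were equally frequent and similar in both. However, hippocampal discharges impair retrieval, so they are likely to be concentrated in forgotten trials. A stronger positive, delayed correlation on those trials would give precisely a negative difference peak, without any gamma-related suppression of cortical rhythms during successful recall. Because spikes can greatly exceed background amplitude, a modest imbalance could suffice. The permutation test would confirm that the conditions differ without identifying why.

Temporal smoothing is a lesser concern. Five-cycle wavelets span roughly 250–625 ms at 8–20 Hz, but symmetric smoothing mainly broadens a peak, making the 50 ms estimate imprecise without necessarily creating a lead.

As designed, the result would show only a memory-related difference in lagged power correlation in epileptic tissue. Propagating discharges are a strong competing explanation, so it would not establish that hippocampal gamma precedes or drives neocortical desynchronization in recall. Contacts should instead be chosen outside the seizure-onset zone and with minimal interictal activity, and trials with discharges at either site excluded with generous margins. The remembered and forgotten curves should then be inspected separately. A negative correlation on clean remembered trials, with genuine spectral peaks and the same lag, would support hippocampus-first coupling, though not causation.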